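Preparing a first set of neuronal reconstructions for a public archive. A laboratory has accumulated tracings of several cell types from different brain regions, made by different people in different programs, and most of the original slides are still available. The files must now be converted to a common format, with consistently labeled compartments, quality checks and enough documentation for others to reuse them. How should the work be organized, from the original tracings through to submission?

I'd standardize on SWC and submit to NeuroMorpho.Org, piloting a few cells from each program first. Keep the originals untouched, and inventory each cell's species, age, sex, region, type, stain, section thickness, objective, tracer and software.

Convert by script, using xyz2swc or similar, into micrometers, with labels 1 for soma, 2 for axon, 3 for basal or ordinary dendrite and 4 for apical dendrite. Record any shrinkage correction so nobody applies it twice.

Check for disconnections, zero radii and z jumps with NeuroM, then have one person review every cell against written labeling criteria. Resolve doubts from the slides, flagging truncated or uncertain branches and preserving real oddities. Submit originals, conversions, metadata and an edit log, contacting the curators early about publication requirements.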